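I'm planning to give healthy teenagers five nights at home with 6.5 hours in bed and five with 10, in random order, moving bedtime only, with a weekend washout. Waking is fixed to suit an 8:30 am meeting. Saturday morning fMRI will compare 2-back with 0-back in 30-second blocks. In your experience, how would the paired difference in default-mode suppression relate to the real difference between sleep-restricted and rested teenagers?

Let's start with the sleep we actually deliver, reasoning from the design rather than personal experience. If waking is around 7:00, bedtimes are 12:30 and 9:00. Teenagers often struggle to sleep at nine, so we might worry that the conditions converge. But they would have to lie awake for about three extra hours nightly to erase the contrast. Roughly, we can expect a little over six hours of sleep against eight and a half or nine, which is a substantial gap over five nights.

Next we consider the body clock. Later evening light could delay it during the short week, putting the scan at an earlier biological time. Fixed waking and morning light limit that drift, probably to under an hour, which is modest beside ten or more hours of lost sleep. Such a delay also accompanies ordinary late nights before school.

Then we look at the subtraction. If restriction changed default-mode activity equally in both tasks, we would miss it. However, 2-back is much more demanding and normally suppresses the network considerably more, so there is room for compensation or failure to show. Sleepy lapses during 0-back could contribute, and its accuracy and reaction times will help us judge that.

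So we should expect the paired difference to track the real difference in load-dependent suppression, in both direction and approximate size. It describes five short school nights against five well-rested ones, with imperfect adherence probably shrinking it a little.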